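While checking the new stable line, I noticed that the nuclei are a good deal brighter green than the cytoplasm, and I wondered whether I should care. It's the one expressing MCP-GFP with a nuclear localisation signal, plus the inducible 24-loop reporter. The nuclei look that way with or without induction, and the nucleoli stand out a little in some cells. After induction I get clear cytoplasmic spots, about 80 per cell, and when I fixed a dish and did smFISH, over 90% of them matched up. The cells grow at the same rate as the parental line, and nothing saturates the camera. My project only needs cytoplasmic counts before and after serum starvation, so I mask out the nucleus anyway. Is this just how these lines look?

Yes, that is how these lines look, and you don't need to change anything. The nuclear localisation signal is there to hold unbound MCP-GFP in the nucleus, which keeps the cytoplasmic background low enough to see single mRNAs. The nuclei should therefore be bright with or without induction, and a little nucleolar accumulation is common with these coat proteins.

Your checks cover what matters. You get clear spots on induction, over 90% agree with smFISH, the cells grow normally and the camera isn't saturated. Since you only need cytoplasmic counts, masking the nucleus is the right approach.

A few habits will help when you run the starvation comparison:

- Extend the nuclear mask by a few pixels so that glow at the edge isn't picked up as spots, and use the same margin throughout.
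- Keep the induction time, illumination and detection settings the same in both conditions.
- Record cytoplasmic area alongside the counts, since starved cells can change size and spreading.

The green nuclei are handy, too, because you can segment them directly from the GFP channel without adding a DNA stain. Go ahead with the experiment.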